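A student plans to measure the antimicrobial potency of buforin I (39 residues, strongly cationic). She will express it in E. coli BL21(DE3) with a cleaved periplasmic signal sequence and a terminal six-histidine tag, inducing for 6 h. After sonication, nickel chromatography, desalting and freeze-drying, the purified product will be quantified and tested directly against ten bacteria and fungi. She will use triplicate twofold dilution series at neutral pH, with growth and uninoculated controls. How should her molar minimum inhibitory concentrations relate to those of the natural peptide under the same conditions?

Buforin I depends on its many lysines and arginines to bind anionic microbial surfaces, and on a flexible chain that becomes partly helical in a membrane environment. Cleavage removes the signal sequence, so the tested product is essentially the natural sequence plus six histidines.

Could that addition disturb the structure enough to matter? It would have to change the charge substantially or prevent the active region from adopting its shape. Histidine side chains have a pKa near 6, so at neutral pH the tag adds less than about one charge to a peptide already carrying roughly twelve. There is also no compact fold to disrupt, and a flexible terminal extension should leave the internal helical region free to form. Modest effects would be hard to resolve with twofold dilutions.

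The tag adds about 0.8 kDa to a 4.3 kDa peptide, which she accounts for by calculating molarity from the tagged mass.

Her molar minimum inhibitory concentrations should therefore be close to those of natural buforin I, generally within a dilution step or so, with a similar pattern across the ten organisms.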